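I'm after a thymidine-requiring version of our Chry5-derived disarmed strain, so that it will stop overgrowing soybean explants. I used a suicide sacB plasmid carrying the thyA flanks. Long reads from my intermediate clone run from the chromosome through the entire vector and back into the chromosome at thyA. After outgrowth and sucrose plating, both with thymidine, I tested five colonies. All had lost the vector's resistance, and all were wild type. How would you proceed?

Most people would pick more colonies, and that is the right move here. More screening is futile when a strain yields no first crossover, which can happen in this background and is a reason to adopt a replicating donor with color markers. Your long reads, though, place the vector inside the target locus. The drug-sensitive survivors show that it also comes back out.

Excision can either restore thyA or remove it. Five parental colonies are unremarkable, particularly if the mutant grows a little more slowly.

Start three separate cultures from the sequenced clone, with thymidine and no antibiotic. Plate them on sucrose with thymidine, and incubate long enough for small colonies to appear. Patch about fifty, of all sizes, onto minimal agar with and without thymidine, and onto supplemented agar containing the vector's antibiotic. Take the sensitive, thymidine-dependent clones forward to PCR from outside the flanks, and sequence the product.

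If all are still parental, check whether your thymidine supply supports the mutant before changing vectors. Once you have it, confirm reporter delivery to explants.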